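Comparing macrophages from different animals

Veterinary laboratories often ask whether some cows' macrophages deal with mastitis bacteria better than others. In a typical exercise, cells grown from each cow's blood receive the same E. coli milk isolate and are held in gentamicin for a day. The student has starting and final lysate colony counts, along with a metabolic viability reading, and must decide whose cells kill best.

The lowest count need not identify the best killer. Macrophages that let bacteria out alive also yield few colonies, because the antibiotic finishes the job. A small minority of dying cells can do this without disturbing the viability reading.

To see this loss, rinse the wells at least twice and supply medium without antibiotic for the last two hours. Plate the last rinse as a carryover control. Then plate all of the medium to obtain S, and the lysed monolayer to obtain L. For each cow, report L divided by the starting count, together with the released share, S/(S+L). Good killing is a reasonable interpretation only when both are low.

S reflects release only if the bacteria have not multiplied in the medium. Test this by incubating macrophage-free supernatant and counting colonies at intervals, or by watching for division microscopically. Turbidity is too insensitive. If division begins within the interval, shorten it.

Release rates are known from very few systems, so sample several times to learn whether they matter in bovine cells.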